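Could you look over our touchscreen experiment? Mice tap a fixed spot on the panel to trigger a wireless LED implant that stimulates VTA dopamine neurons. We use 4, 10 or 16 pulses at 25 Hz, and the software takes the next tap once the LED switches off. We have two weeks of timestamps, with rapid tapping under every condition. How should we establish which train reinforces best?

Such records arise when each train briefly energizes tapping and another is instantly available, letting even weak trains produce top speeds.

Have the software log taps but withhold stimulation for 1 s after light offset. Compare settled tapping rates with and without that pause, which should cost weaker trains more.

Pilot neighboring delays, since this comes from lever work and outcomes vary by lab. A 3 s pause can suppress mice generally, though rats may withstand 20 s. Also explore 5–10 taps per reward. Ratios can extinguish responding, but moderate ones can distinguish frequencies in rats, leaving duration uncertain.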